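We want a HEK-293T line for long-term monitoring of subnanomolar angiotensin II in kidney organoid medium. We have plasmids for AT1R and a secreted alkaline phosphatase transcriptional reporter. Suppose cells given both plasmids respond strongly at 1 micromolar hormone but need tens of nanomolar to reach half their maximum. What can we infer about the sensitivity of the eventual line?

Concluding that the line will be too insensitive would treat a property of the prototype as a fixed property of the circuit.

Each well's signal sums the output of its cells. At concentration c, we describe that sum as

R(c) = B + A × c^n / (EC50^n + c^n),

where B is background, A is the response span, n sets steepness and EC50 is the half-maximal concentration.

At very high c, R approaches B + A. EC50 drops out, so strong induction cannot reveal it. Likewise, a plasmid ratio that improves fold induction, (B + A)/B, need not lower EC50, so titration is no dependable fix.

All these parameters describe the cells as prepared. For this sensor, co-transfection puts EC50 over a hundredfold higher than in a selected pool with integrated AT1R, even when both use a transient reporter. The curve must therefore come from cells carrying the receptor as the final line will.

Integrate AT1R by Sleeping Beauty transposition, select for about ten days, transfect the reporter and fit a full curve. Base any decision to amplify or abandon on that pool's response at organoid concentrations.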